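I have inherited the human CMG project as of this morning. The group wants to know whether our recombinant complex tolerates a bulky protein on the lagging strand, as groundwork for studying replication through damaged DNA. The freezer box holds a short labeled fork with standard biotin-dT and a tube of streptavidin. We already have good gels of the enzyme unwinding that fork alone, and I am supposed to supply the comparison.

Preassembling the obstacle is tempting, but it could halve my signal, apparently by hampering loading. I'll load CMG onto bare forks with ATPγS, saturate with the blocking protein, and then add ATP with excess biotin. Human CMG may behave differently, so I'll compare both orders against unblocked DNA.

I also need traptavidin or a PEG4 linker, since streptavidin escapes from standard biotin-dT in duplexes despite holding on to single strands. My first job is checking retention on the annealed fork, with free biotin and no enzyme, at assay temperature for the full reaction time.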